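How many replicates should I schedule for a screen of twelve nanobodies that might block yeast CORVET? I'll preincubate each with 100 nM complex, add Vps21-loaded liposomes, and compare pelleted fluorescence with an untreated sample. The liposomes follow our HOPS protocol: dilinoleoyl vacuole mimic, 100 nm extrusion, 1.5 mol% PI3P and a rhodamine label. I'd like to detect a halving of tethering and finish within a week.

The number depends on the size of your untreated signal, and you are relying on a dose set for a different protein to produce it. Where activation has a threshold, an amount that is ample for one target can leave another at baseline. People who label neurons with diluted driver vectors meet this when a hippocampal recipe leaves cerebellar Purkinje cells unlit, probably because the amount needed varies with cell type.

Your borrowed dose is the PI3P. Untreated CORVET will sit near background, leaving little for a nanobody to block. You could run many replicates and still dismiss a good inhibitor.

Spend the first day making liposomes with 10 mol% PI3P, roughly what CORVET needs to tether efficiently. Take the additional 8.5 mol% out of PC, leaving 37.6. Don't economise by switching to dilinoleoyl PC/PE alone, which fails even with high PI3P; keep your whole vacuole-mimic background.

On the second day, run untreated CORVET, buffer-only and Rab-free samples in triplicate. Check that the first stands well clear of the others, then use that gap and its scatter to calculate the replicates needed to detect a halving.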